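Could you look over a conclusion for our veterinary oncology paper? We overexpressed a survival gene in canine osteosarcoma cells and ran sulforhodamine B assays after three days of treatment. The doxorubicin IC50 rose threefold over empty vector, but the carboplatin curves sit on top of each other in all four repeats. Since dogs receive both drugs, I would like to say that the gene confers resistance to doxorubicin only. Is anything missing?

You need a longer carboplatin exposure before you can write "only." Carboplatin damages DNA slowly, and cells that will eventually die may stay attached for days, staining just as survivors do. Substantial resistance can therefore be invisible on day three. Your doxorubicin shift shows that the timing suits doxorubicin, and your four repeats all share the same early stop.

Set up both lines for 72 and 120 hours side by side, on three separate occasions. Try 2,500 to 5,000 cells per well in 96-well plates, checking that untreated wells grow throughout. Add lower concentrations, and fix a spare plate at dosing so that you can account for growth differences.

Normalize each line to its own untreated wells at each time, then divide the overexpressing line's IC50 by the vector's. If a gap opens late, confirm it by colony formation after washout. If none does, report no detectable effect at either duration.

The evidence for such masking is limited and may not carry over to dog cells. Until you have checked, state that longer exposures were untested.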